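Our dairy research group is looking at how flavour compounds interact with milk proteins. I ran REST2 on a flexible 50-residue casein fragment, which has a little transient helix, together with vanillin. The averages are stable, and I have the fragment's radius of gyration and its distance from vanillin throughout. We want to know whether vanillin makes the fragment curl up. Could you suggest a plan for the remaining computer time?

Spend it on casein without vanillin, keeping the force field, box, temperature ladder and duration the same. Measure bound-frame size against that run, with blocking errors.

Your existing vanillin-free moments are an unsafe baseline. Despite stable averages, such frames can have a radius roughly 1 Å too large, enough to mimic curling up. Casein may behave differently, so compare them with the new run.

Also plot radius against helical content for bound and protein-only ensembles, and count compact helical frames. Their share can rise even when average size does not change.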